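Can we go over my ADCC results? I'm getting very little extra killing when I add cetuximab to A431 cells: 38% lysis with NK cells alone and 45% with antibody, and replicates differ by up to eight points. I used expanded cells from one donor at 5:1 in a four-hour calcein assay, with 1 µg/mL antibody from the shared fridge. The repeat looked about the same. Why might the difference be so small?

My best bet is that the NK cells are limiting: expanded cells often kill well unaided while losing CD16, leaving little ADCC to see. Your seven-point gain is also about the size of your scatter. A431 has abundant EGFR, and 1 µg/mL of good cetuximab should be plenty.

- CD16 may be low, or this donor may respond weakly. Stain on assay day, and try resting the cells for one to two days in low IL-2, at least a week after their last stimulation.
- Natural killing may be masking ADCC. Lower ratios often widen the gap.
- The shared antibody may have deteriorated. Compare a fresh vial and confirm A431 binding with an anti-human IgG secondary.
- The assay window may be compressed, since dying cells don't release all their calcein. Keep spontaneous release below about 30% of the Triton maximum, and suspect a ceiling if lysis plateaus as you add effectors.

Next, run one plate in quadruplicate at 0.5:1, 1:1, 2.5:1 and 10:1 with no antibody, old cetuximab and fresh cetuximab. Strain the targets first, as A431 clumps inflate scatter. A gap at low ratios indicates masking, while rescue by the fresh vial identifies the antibody. If neither helps, use overnight-rested, unexpanded NK cells from two other donors, which usually give lower background and clearer ADCC.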